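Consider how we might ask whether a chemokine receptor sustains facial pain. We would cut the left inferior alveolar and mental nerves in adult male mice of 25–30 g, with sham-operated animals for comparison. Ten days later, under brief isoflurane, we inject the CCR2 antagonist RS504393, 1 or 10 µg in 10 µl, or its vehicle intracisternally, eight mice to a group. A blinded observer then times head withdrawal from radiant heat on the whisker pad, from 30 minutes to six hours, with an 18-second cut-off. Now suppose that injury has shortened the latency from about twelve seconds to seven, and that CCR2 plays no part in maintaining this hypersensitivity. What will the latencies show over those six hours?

With CCR2 uninvolved, longer latencies would require some other effect of treatment. Motor impairment is one candidate, since the injection lands beside the brainstem. However, turning seven seconds into anything near twelve would take substantial sedation or weakness. Most of the latency is time spent heating the skin, and the movement itself takes a fraction of a second. Mild slowing would add little, and there is no strong reason to expect severe impairment at these doses.

The higher dose is roughly 2 mM in the syringe, so binding to other targets, including α1-adrenoceptors, is conceivable. Dilution, clearance and tissue binding will greatly reduce the free concentration, and such binding would not necessarily relieve heat hypersensitivity. Brief isoflurane should have worn off by 30 minutes, and any residual effect of anaesthesia or solvent is shared by the vehicle group.

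Latencies in injured mice should therefore remain near seven seconds throughout the six hours, with vehicle, 1 µg and 10 µg overlapping and no dose-dependent recovery. Sham animals should stay near twelve seconds. Any small shift at the first reading should be common to the injected groups, and the 18-second cut-off should rarely be reached.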